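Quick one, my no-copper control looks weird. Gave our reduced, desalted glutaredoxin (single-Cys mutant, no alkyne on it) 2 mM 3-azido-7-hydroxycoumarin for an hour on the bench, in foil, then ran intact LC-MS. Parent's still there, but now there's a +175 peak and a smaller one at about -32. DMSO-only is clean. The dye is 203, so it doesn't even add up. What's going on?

Most likely the free cysteine is reacting with the azide itself. The mass does add up, because 203 minus N2 is 175. A reactive thiol can attack an aryl azide without copper or light, releasing nitrogen and leaving a sulfenamide (protein-S-NH-dye). The -32 fits sulfur loss (Cys to Ala), though its origin is uncertain, and it may be the adduct breaking down in the instrument. Check whether it is really -34, which would be dehydroalanine.

I'd consider these causes, in order:

1. The reactive glutaredoxin thiolate is attacking the azide, helped by the high concentration. Cap the cysteine and drop the dye to 50 to 100 µM.
2. Leftover TCEP, if you used it, is driving desulfurization. Desalt twice or reduce with DTT and remove it thoroughly.
3. The stock has decomposed or seen light. Check it by LC-MS and make it fresh.

The quickest test is to block an aliquot with 10 mM iodoacetamide for 30 minutes in the dark, desalt, and repeat beside uncapped protein. If both peaks disappear, the cysteine is responsible. Also treat some adduct with 10 mM DTT, since loss of +175 would suggest a sulfur-nitrogen linkage. If the peaks survive capping, map the site by MS/MS.

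Rerun with softer source conditions too. If -32 falls as +175 rises, it is probably a fragment, and +175 alone understates the modification.

If you need the thiol afterwards, protect it reversibly with MMTS or switch to an alkyl azide dye. Desalt promptly so the reaction doesn't continue in the autosampler.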